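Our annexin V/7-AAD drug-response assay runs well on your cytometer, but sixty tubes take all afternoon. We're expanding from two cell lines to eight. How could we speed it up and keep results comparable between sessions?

I'd move to 96-well plates with a no-wash stain, since tube handling is probably taking most of the time. Check whether the cytometer can take a plate loader, which should read a plate in roughly 45 to 90 minutes. Otherwise, stain in plates with a multichannel pipette and transfer to tubes just before reading.

Spin down 50,000 to 100,000 cells per well, resuspend in 100 µl of annexin V/7-AAD master mix in calcium-containing binding buffer, and leave for 15 minutes in the dark. Collect 10,000 cells, mixing regularly. For adherent lines, pool the floating and gently detached cells. Stagger staining so that every well is read within an hour, and put vehicle wells at both ends of the run to reveal drift.

For comparability, keep seeding density, treatment time, reagent lots and the gating template fixed, with scatter gates suited to each line. Run QC beads each session, adjust gains to the same bead targets, and use single stains for compensation. Include vehicle and a positive control for every line, plus one reference line every session. Keep each dose curve on one plate, and spread biological replicates across days.

Before switching, compare tubes and plates using your two current lines. If instrument time is still limiting, screen doses with a plate-reader ATP assay and reserve annexin for three or four informative concentrations.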